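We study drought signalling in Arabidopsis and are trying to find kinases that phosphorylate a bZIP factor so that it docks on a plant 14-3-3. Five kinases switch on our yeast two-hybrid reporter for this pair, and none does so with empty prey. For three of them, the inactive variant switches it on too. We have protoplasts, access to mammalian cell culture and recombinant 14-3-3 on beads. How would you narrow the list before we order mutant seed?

The natural first move is to cross off those three, but you might lose the enzyme you want. A kinase can physically connect the two proteins as well as phosphorylate one, and the connection alone may trigger the reporter. Treat their mechanism as unresolved and test all five.

Produce tagged bZIP in mammalian cells alongside the working kinase, the inactive variant or an empty plasmid, with comparable protein levels. Recover the bZIP by immunoprecipitation and calculate phosphoprotein stain per unit of total bZIP. Apply matching lysates to your beads and calculate bound bZIP over input. Shortlist a kinase when its working form beats both controls in both assays, beyond the spread of replicates, regardless of the yeast result.

Score the rest as "not detected", since a general stain can overlook one site. The evidence for this approach is thin, and plant kinases may lack their activators in animal cells, so check by repeating the comparison in protoplasts.

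Then order seed for the shortlist, because physiological relevance depends on disturbing the endogenous kinase.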